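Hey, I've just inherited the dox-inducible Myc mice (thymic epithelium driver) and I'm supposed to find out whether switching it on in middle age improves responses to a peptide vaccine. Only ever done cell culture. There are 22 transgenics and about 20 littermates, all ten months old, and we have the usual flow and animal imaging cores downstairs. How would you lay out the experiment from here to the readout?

I'd induce, allow three to six months for regrowth and naive T cell export, then group by thymus size before vaccinating. Only about a third may regrow despite expressing the transgene, so pooling could hide a benefit. Seven or eight responders will only reveal a large effect, so add transgenics if possible. First confirm protocol approval, arrange handling training and regenotype everyone.

Put both genotypes on doxycycline, since it has effects of its own. Use the line's established regimen, or 2 mg/ml in 5% sucrose drinking water for two weeks.

Bleed at baseline and monthly for absolute naive CD4 and CD8 counts (CD44-low, CD62L-high). Weigh weekly and agree on stopping criteria with the vet, because an overgrown thymus can restrict breathing.

Ask the imaging core for thymic ultrasound on everyone shortly before vaccination, calibrated against cellularity in spare young and aged mice. Call anything above 1.5 times mean aged-control cellularity enlarged. Compare enlarged transgenics with unenlarged ones and littermates, and report the pooled genotype comparison too.

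If they're on B6, give 50 µg SIINFEKL with 50 µg each of poly(I:C) and agonist anti-CD40 intraperitoneally. Choose 2W1S peptide instead if CD4 responses are the priority. On day seven, count tetramer-positive CD8 cells per spleen as your primary endpoint, with peptide-stimulated interferon gamma, thymic cellularity and Myc expression as support. If memory matters, bleed then and boost at four weeks instead.

Balance sex and group across harvest days and analyze blind. Rehearse everything on a few young mice with the flow core, and include five more as positive controls.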